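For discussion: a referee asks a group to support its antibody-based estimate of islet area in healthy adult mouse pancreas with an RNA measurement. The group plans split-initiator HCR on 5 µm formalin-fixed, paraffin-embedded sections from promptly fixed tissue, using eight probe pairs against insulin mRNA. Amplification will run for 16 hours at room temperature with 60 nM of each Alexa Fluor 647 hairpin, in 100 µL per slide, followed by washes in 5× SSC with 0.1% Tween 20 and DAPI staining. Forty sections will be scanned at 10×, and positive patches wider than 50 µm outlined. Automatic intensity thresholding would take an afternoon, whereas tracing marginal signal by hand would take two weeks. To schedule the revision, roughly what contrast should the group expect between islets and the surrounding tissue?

Eight probe pairs is a small set, and paraffin processing reduces accessible RNA, so marginal signal would be a reasonable worry for an ordinary transcript. Insulin, however, typically runs to around 100,000 copies per beta cell. Assuming 200 fluorophores per amplified polymer, eight sites would give a ceiling of 160 million fluorophores per cell. Even at an overall yield of 1%, a cell of about one picolitre would contain nearly 3 µM dye. Because the signal fills the cytoplasm, neither a thin section nor the inability to resolve single molecules at 10× matters much.

Such abundance could instead exhaust the hairpins. Each slide receives 6 pmol of each, or about 7 trillion molecules altogether. An assumed 50 mm² section containing 1% beta cells holds roughly 2,500 cell volumes, which would consume about 400 billion hairpins at full yield, only 6% of the supply. That ignores local depletion, but sixteen hours allows diffusion over millimetres, and any islet that depleted its surroundings would already be very bright.

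The competing signal is mainly acinar autofluorescence, which is weak in the far red. It would need to match roughly 300 nM dye to pull even the low-yield estimate down to about tenfold contrast. Split initiators suppress nonspecific amplification, and the washes are standard for removing free hairpins. Pancreatic RNase is the more serious candidate, but marginal contrast would require overall yield to fall to around a thousandth or less. Prompt fixation makes that unlikely, particularly as short probe sites tolerate fragmented RNA.

These estimates describe beta cells, whereas the outlines describe islets. In healthy mice, beta cells form a contiguous core making up most of the islet, so the thin unlabelled mantle affects the boundary slightly without compromising detection. A 50 µm patch also spans dozens of pixels on a typical 10× scan.

The group should expect unmistakably bright islets, at several tens of times the surrounding tissue and plausibly a hundredfold or more. The exact ratio is uncertain, but adequate separation for automatic thresholding is highly likely. It should schedule the afternoon, setting the exposure on a bright islet so that saturation does not inflate the outlines.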